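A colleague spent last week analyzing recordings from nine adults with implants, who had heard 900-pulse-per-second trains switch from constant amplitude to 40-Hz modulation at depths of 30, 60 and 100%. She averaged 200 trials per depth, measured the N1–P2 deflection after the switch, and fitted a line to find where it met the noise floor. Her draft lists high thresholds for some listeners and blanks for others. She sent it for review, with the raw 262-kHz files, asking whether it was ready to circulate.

Reanalyze the modulated portion of those same trials for the 40-Hz steady-state response. The N1–P2 change response commonly drops out at anything less than full depth while phase-locking to the envelope persists. The high thresholds and blanks may therefore reflect the measure she chose, and no better fit will repair them.

Before trusting the new measure, she must show that it comes from the brain. She should use the contralateral mastoid referenced to Cz and, before filtering, interpolate from 100 µs before each pulse onset to 900 µs after. Each listener should return for five-minute, full-depth runs at 34, 37, 40 and 43 Hz. Regressing unwrapped phase lag in degrees on frequency and dividing the slope by 360 gives the delay in seconds. Neural activity lags by 30–50 ms, whereas artifact barely lags and makes the listener unmeasurable.

She can then drop the 5% of segments with the largest peak-to-peak amplitudes and test the remaining 40-Hz Fourier coefficients with Hotelling's T². The revised table should give each shallowest significant depth as an upper bound, without treating missing responses as proof of failed encoding.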